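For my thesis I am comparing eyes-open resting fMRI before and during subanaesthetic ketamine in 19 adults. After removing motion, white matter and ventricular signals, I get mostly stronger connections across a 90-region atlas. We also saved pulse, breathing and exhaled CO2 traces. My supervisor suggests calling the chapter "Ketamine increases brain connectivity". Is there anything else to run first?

BOLD correlations appear whenever regions fluctuate together, whether through neural activity, pulsation, breathing or head movement. Ketamine can add non-neural fluctuations that tissue averages fail to capture. Adding your traces may still leave increases, yet removing noise identified by spatial independent component analysis (ICA) can produce mostly decreases. Hold off on that title.

Run ICA per scan, judging components by their maps, time courses and spectra in both conditions. Build one primary regression containing the noise components, 24 motion terms and your physiological terms, high-passing both it and the data at 0.01 Hz. Compare that with motion plus tissue, motion plus physiology, and motion plus ICA. For each, test the paired differences in atanh(r) with false discovery rate correction, then tabulate signs and overlap.

An examiner may ask whether you simply used more regressors. Make Fourier phase-randomised surrogates of the ICA and physiological terms, each with |r| < 0.1 against its source, and append them to your current model. If increases remain, count alone cannot explain a flip.

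Cross-check with network dual regression, which tends to be steadier. No pipeline is ground truth, so present them all as BOLD connectivity changes under the stated clean-up.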